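What else can move a score? In visual search, people seem better at learning to ignore a location partly because they are more distractible and have more to suppress. In ecology, a location's forest score drops when source maps disagree, so species in badly mapped places can seem to avoid forest. Each score mixes its advertised property with another.

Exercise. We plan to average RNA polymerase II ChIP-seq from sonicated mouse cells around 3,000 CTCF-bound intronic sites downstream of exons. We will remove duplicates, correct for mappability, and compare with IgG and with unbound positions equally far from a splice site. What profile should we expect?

Solution. The two sets differ in packaging as well as any polymerase they carry, and whatever adds to a count can pass for the thing counted. Like distractibility or map agreement, chromatin structure enters the score uninvited. CTCF sites yield extra DNA, probably because they are accessible, which invites a false claim of pausing.

Expect a bump, possibly two- to threefold, even if both controls are flat. Input chromatin that has never met an antibody can rise that much. Sequence matched input, calculate R = (ChIP/input at CTCF sites)/(ChIP/input at controls), and apply Fisher's exact test to the four counts in each bin. R will probably be near one, meaning no detectable enrichment. If it is higher, rule out an input dip and seek independent confirmation, such as a sense-strand peak in nascent transcription.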